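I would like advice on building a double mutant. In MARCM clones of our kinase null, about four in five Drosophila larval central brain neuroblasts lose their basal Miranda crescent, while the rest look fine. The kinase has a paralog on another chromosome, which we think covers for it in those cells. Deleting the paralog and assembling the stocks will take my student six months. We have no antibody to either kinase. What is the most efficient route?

Spend a few weeks establishing whether the paralog has anything to explain. In this tissue, tub-GAL80 can fall silent in a neuroblast and stay silent throughout its lineage. The resulting clone glows but still carries a working kinase allele, so normal crescents would be expected.

Start by repeating your cross on the same food and withholding heat shock from half the larvae. Average the neuroblast clones over all lobes, even blank ones, and calculate f as the uninduced average divided by the induced average. Shocked larvae without FLP are a useful additional control, since FLP leakage gives real clones. An f near 0.2 could account for all your unaffected cells, assuming induction does not alter the background.

Then test those cells directly. Use a GAL80 arm bearing a GAL4-independent marker distal to the FRT, and have someone score marker loss without seeing Miranda. If essentially every marker-negative neuroblast is defective, these data give no reason to build the double mutant. If some retain crescents, redundancy deserves testing, alongside perdurance of the kinase.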